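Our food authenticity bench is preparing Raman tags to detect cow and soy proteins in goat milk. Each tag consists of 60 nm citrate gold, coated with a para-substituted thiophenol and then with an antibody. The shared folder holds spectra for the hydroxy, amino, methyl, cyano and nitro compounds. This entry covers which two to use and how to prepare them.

1. Order the reporters by Hammett σp, because electron withdrawal preserves the repulsive charge that gold loses as thiol replaces citrate. Nitro (0.78) and cyano (0.66) lead, and methyl (−0.17) is borderline.
2. Exclude hydroxy (−0.37) and amino (−0.66). They look water-friendly, but these electron donors precipitate the colloid.
3. Compare spectra only among the leaders, since distinct bands are useless on sedimented gold. Nitro (1336 cm⁻¹) and cyano (2225 cm⁻¹) separate well.
4. Coat freshly, adding 2 µL of 2 mM reporter in acetonitrile to 1 mL of gold (2.6 × 10¹⁰ particles) in 2 mM borate, pH 8.5. Include dithiobis(succinimidyl propionate) to anchor antibody covalently.
5. Vortex and rotate for five minutes at room temperature to allow binding. Spin for ten minutes near 5,500 rpm, depending on the rotor, and replace the supernatant with 1 mL of 2 mM borate.
6. Inspect afterwards, because spinning exposes weak batches and σp is only a guide. Require a red colour and 539 nm absorbance matching uncoated gold treated alike.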